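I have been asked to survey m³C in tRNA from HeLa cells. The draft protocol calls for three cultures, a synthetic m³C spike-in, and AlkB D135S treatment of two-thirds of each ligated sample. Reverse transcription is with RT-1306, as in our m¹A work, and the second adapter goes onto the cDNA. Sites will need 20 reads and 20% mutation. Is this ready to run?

Going down the list, I can justify most items for this target, but the enzyme is there because it suits another one. Being selected for one obstacle doesn't make a polymerase the best at the next, since each modified base presents it with a different template. An inherited choice can therefore work tolerably while nobody asks whether something ordinary would do better.

RT-1306 earned its place on m¹A, and my calls depend on mismatches at m³C. If it makes fewer than it might, strong sites should survive, but a partly modified one could slip below 20% and go unlisted.

I couldn't have guessed the better starting point from pedigree. ProtoScript II, a plain M-MuLV derivative, copies past m³C and miscodes heavily there. It stops less than HIV-1 RT and gives slightly more mutations than either HIV-1 RT or RT-1306, for reasons unknown. I shouldn't oversell the margin, as it is known for only one sequence context and better buffers for the HIV enzymes might reverse it.

So I'll make one change before starting. I'll use ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, for an hour at 42 °C followed by 16 hours at 35 °C. Before trusting the survey, I'll look for AlkB-sensitive C-to-T changes at position 32 of serine and threonine tRNAs.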